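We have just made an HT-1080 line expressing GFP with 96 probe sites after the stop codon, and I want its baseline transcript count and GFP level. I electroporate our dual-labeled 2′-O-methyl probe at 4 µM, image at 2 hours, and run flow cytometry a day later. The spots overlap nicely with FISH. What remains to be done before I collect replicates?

Check whether 4 µM is raising your baseline. In fibrosarcoma cells, 1.6 µM upward can boost reporter mRNA and protein within a day. FISH sees that same enlarged pool, so overlap cannot exclude this.

Dilute stepwise toward 0.05 µM and find where the share of FISH spots detected starts falling. Separately, run quantitative RT-PCR and flow against mock-electroporated cells at 2 and 24 hours, as early effects are poorly characterized. Collect replicates at the lowest dose retaining plateau detection with unaltered expression, probably 0.4-0.8 µM.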